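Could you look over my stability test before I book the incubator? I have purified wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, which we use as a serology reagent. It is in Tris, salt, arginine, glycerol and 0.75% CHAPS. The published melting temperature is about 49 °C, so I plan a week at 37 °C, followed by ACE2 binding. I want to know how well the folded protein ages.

Book it for 25 °C. The 49 °C value applies without detergent. In 0.75% CHAPS this construct melts near 37 °C, so your plan would begin with about half of it unfolded. CHAPS probably favours unfolding by binding exposed hydrophobic surfaces, although pH and salt differences could contribute to that 12 °C gap.

If you have a fluorimeter, refine the setting first:

1. Record tryptophan fluorescence from 20 to 95 °C in your complete buffer and in a matched buffer without CHAPS.
2. Plot the barycentric mean wavelength. The steepest point of the first transition is the melting temperature.
3. Choose a hold 10–12 °C lower, making sure that the curve is still on its baseline there.

Then measure ACE2 binding on days 0, 1, 3 and 7 against an aliquot kept at −70 °C. An early fall suggests too much heat. Steady binding cannot replace the melting curve, because protein may refold as it cools.

Detergents stabilise some proteins and destabilise others, so repeat the scan whenever you change either.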